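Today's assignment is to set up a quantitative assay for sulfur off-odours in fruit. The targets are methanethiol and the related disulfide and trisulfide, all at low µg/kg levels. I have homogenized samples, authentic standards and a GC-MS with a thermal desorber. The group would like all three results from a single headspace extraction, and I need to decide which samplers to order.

Ordinarily I would buy a high-capacity probe with a carbon-containing coating, but steel-cored probes can show no methanethiol even at hundreds of µg/kg. They may also overstate polysulfides, so choosing by the tallest trisulfide peak could mislead me. Nobody has proved that the steel is responsible.

I will order SPME thin films for their area and glass-jacketed PDMS stir bars for extra capacity. After conditioning under nitrogen at 230 °C, one of each goes into the headspace of a sealed 20 mL vial holding 3 g of fruit and internal standard. They stay there for 150 minutes at 40 °C without stirring. Both then share one tube for splitless desorption at 240 °C onto Tenax TA at −10 °C.

Experience elsewhere is mixed, so I need my own evidence. I will add just methanethiol at about 10 µg/kg, since a generous spike could hide failure, and look for both its peak and any extra polysulfide. Then I will compare 60 to 180 minutes, stopping when signals plateau or precision slips, and calibrate in matrix.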